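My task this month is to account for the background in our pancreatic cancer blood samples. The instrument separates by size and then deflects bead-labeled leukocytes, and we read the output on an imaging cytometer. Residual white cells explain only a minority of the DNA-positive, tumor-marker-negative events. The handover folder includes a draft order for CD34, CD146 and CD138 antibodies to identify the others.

The usual move is to keep adding lineage antibodies, but that presumes every nucleus still has a cell surface around it. Bare nuclei can get through our instrument and might be about half the background, far more than erythroblasts. I could buy everything on this order and still miss them.

I'll order fluorescent concanavalin A to label their envelopes instead. Whole cells can pick it up as well, so my first run will establish a dose and gate that separate them from isolated nuclei.

Then I'll combine it with our DNA and tumor stains, CD45/CD16 for leukocytes, glycophorin A for erythroblasts and CD41 for megakaryocytes. That last call needs a complete rim and convincing morphology. A background event with only the lectin signal is a bare nucleus, which I'll confirm by looking for absent cytoplasm. Mixed or blank patterns stay unassigned.

I'll record each group per milliliter and as a fraction of background, with healthy blood as a control. I hope to explain over 90%, though the evidence is slim and our device may differ. If I fall well short, I'll revisit the gates before chasing rare lineages.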